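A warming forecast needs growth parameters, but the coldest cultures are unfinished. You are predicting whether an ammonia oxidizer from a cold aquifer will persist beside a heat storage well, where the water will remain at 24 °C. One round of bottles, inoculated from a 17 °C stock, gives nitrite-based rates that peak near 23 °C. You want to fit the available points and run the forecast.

The warm points are the larger risk. They may reflect temporary growth, making the model predict persistence where the population would dwindle. Postpone fitting. Propagate cultures at 20, 22, 24 and 26 °C beside 17 °C controls for at least three passages, since decline can continue beyond two. Transfer at matching dilution and nitrite concentration, and compare exponential slopes of ln(nitrite) across passages. Fit only stable rates, taking the fastest as the optimum. If 24 °C keeps losing ground, the data do not support persistence. Give the cold cultures about a year.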